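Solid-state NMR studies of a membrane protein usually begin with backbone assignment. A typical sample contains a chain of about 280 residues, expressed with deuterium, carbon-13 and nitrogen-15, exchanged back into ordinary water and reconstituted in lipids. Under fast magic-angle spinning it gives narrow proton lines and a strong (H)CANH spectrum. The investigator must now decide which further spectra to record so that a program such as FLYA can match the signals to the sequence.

Budget from the outset for the six standard 3D spectra, which match CA, CO and CB shifts between neighbors, plus one complete additional pair. The six alone may assign only a quarter of the chain, however sharp the lines. They group carbons solely through a shared amide peak, so overlapping amides probably confuse the groups, while similar carbon shifts suggest several neighbors.

Estimate sensitivity with short trials. If it suffices, record 4D (H)COCANH and (H)(CO)CACONH, considering nonuniform sampling. Each link then rests on CO and CA shifts known to belong together. Otherwise, try 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which connect each amide to the preceding and following nitrogen. Either pair may roughly double coverage, with little gain from further spectra.

Define the experiments in FLYA and accept shifts that agree in at least 80% of ten runs. These expectations rest on limited evidence, so rerun with subsets of your peak lists. When coverage levels off, extend the assignment manually and verify every automated stretch against the spectra.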